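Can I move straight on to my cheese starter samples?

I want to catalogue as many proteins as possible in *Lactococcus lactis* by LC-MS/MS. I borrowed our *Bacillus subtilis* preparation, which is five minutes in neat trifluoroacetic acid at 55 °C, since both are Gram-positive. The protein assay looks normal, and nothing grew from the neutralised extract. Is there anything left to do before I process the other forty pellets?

Best answer: Yes, count peptide identifications in your own strain. Sterility and protein yield can both look fine while coverage is poor. In *Staphylococcus aureus*, also Gram-positive, that treatment can cost roughly two-thirds of the peptides obtainable by bead-beating. The evidence is narrow and does not predict how *Lactococcus* will behave.

Split one culture into three acid preparations and three bead-beaten in 2% SDS, followed by SP3 cleanup. Digest, inject equal peptide amounts with identical settings, and disable match-between-runs, which hides losses. Keep the acid only if it identifies comparably many peptides.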